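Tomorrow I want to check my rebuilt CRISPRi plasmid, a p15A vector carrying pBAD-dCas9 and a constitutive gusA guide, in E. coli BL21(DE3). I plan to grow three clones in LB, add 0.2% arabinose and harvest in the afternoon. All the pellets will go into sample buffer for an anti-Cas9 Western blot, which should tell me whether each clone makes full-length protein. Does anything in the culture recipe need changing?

The ingredient to think about is arabinose. If I were scoring guides by GusA activity in this strain, I would omit it, since 0.2% lowers that activity by itself and good guides work without it. But these pellets are only going on a blot. Low GusA activity has no bearing on whether a dCas9 band is the right size. I need enough protein to see, and a robust band takes induction. I'll add the 0.2% arabinose as planned and look for full-length dCas9 at about 160 kDa.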